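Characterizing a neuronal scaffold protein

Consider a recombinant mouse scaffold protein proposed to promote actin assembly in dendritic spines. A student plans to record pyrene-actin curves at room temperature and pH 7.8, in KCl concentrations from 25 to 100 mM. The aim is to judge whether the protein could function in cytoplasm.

A negative obtained by increasing salt alone cannot settle this question. Activated talin and vinculin lose nucleation in such a series, although they strongly stimulate polymerization in 100 mM KCl at 37 °C and pH 7.0. Whether another protein recovers must be checked directly.

If the scaffold's activity disappears, hold that salt concentration and retest at 37 °C and pH 7.0, measured warm. Include the original 25 mM reaction to verify activity, and compare maximum rates with each condition's own actin-only baseline. Adopt the warm condition if activity reappears, and otherwise report detection in low salt only.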